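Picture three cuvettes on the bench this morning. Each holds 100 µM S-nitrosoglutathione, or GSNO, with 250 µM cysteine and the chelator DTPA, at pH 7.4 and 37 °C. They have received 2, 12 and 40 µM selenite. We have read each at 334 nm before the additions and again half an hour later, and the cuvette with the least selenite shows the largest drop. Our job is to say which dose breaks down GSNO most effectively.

Before you vote for the lowest dose, ask what happened while nobody was looking. With cysteine and around 10 µM selenite, GSNO is essentially gone in five or six minutes. Then the absorbance comes back. Secondary products build a broad signal that settles within roughly a quarter of an hour. They may include colloidal selenium, although that is unconfirmed.

Our GSNO starts at only about 0.09. If products contribute 0.04, you will calculate 55% decomposition for a cuvette with none left. Subtracting the reading at 500 nm will not rescue you, because the products contribute more at 334 than at 500.

So we watch the whole reaction. Take a spectrum of GSNO by itself, add selenite, add cysteine, and collect a full spectrum every 30 seconds for 30 minutes. Plot A334 minus A500, and find the bottom of the valley. That is the reading that matters most. Subtract it from the starting value, divide by the starting value, and report this fraction with its time.

If the curve rebounds, say "at least" that fraction, because decay and product formation can overlap. Then open the spectra. Has the band at 334 disappeared? Does the uncorrected absorbance near 480 climb? The first supports completion, and the second reveals products.

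To rank our doses, fit only the descent to A(t) = c + a·exp(−bt), and compare b or the half-time, ln 2/b. All three may approach completion, so speed is what separates them. Expect the higher doses to be faster, and keep the low dose for a clearer view of extent.

Finally, run the controls. Without selenite, you should see little loss. Without GSNO, you see product absorbance, though not necessarily an amount you can subtract. Confirm release with a Griess assay, remembering that nitrite recovery may be only about 70% even when decomposition is complete.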